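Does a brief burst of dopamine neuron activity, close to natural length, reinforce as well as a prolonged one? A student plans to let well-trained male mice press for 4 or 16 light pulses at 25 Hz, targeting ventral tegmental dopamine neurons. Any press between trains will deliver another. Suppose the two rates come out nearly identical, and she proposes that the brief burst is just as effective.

**1. Why would her conclusion be premature?**

When mice can restart stimulation at once, these trains sustain similar pressing even though they differ in how well they sustain it across a wait. The likely explanation is that both already drive pressing near its maximum.

**2. Which change matters most, and what should she expect?**

After pressing stabilizes, she should make presses earn nothing for 1 s from the end of every train. Responding for 16 pulses stays high, while responding for 4 falls to floor. The brief burst is still a reinforcer, since it maintains pressing when there is no wait.

**3. Given that labs disagree in their results, how should she confirm this?**

She should run both bursts at 0 and 1 s in the same mice, balancing the order, and compare press rates outside stimulation rather than bursts earned. A gap emerging at 1 s indicates that her original schedule obscured it. Ratios averaging 5–10 presses deserve a pilot too: they distinguish frequencies in rats, but aren't established for burst length. She should then answer her question using a lockout near 1 s, refined by those checks.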